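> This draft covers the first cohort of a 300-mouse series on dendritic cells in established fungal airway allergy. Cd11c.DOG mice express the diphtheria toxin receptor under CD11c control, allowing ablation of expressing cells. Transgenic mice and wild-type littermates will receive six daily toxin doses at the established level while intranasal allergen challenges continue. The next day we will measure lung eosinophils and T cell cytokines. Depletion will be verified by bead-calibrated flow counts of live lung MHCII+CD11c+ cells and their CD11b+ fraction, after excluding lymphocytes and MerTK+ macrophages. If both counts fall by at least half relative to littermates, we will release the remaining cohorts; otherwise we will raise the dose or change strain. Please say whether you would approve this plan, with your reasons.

The release rule assumes that the number of cells in the gate reports how well the toxin kills. That number actually reflects both killing and replacement. Toxin-induced death takes roughly half a day to a day, and a newcomer becomes susceptible only after expressing CD11c. Meanwhile, continued allergen challenge recruits monocytes that can acquire CD11c and MHCII within a day or two.

For illustration, let a control lung hold 70 conventional dendritic cells and 30 monocyte-derived cells per 100 gated. Killing 90% of the former leaves seven. If the latter are mostly recent arrivals and their supply doubles, the total is 67, and excellent depletion fails the test. Such an increase is plausible because sustained dendritic cell ablation is known to expand monocytes and neutrophils. Wild-type littermates would lack this feedback.

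The existing safeguards do not settle the matter. MerTK exclusion removes mature macrophages, but young monocyte-derived cells can be MerTK-low. They are also CD11b+, so the second count is even more exposed than the first. Beads make the counts accurate without establishing what was counted.

Could depletion really fail? Neutralising antibodies are unlikely to matter much within six days, and an established dose makes underdosing a weaker suspect. Raising it would add toxicity without killing precursors that lack the receptor, while another CD11c-driven strain could refill in the same way. Nonspecific toxin effects are covered by the treated littermates. Loss of alveolar macrophages, known to express CD11c, limits attribution to dendritic cells but does not affect this gate.

The main risk is therefore abandoning a working model because replacement cells conceal depletion. Its size is uncertain, but it is credible enough to matter for 300 mice.

The first cohort is approved at the planned dose, but the release rule should change. Add CD26, CD64 and Ly6C to the panel, and apply the halving criterion to absolute counts of CD26-high, CD64-low, Ly6C-low conventional dendritic cells and their CD11b+ subset. If those fall, release the series even if the broad gate stays full.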